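A method that works well on one form of a molecule can make its other forms seem not to exist. Detergent agarose gels, used to size clumps of a yeast protein, display large, tough aggregates but lose or blur small assemblies. Two preparations can thus appear equivalent until chemical cross-linking and a different gel expose the contrast.

Similarly, an antibody against a tag on one cell-surface receptor can reveal the immature protein while missing the mature majority. Nobody knows why, and the visible band looks entirely respectable. The two cases share a logic, if not a mechanism: a good signal from part of the target gets mistaken for the whole.

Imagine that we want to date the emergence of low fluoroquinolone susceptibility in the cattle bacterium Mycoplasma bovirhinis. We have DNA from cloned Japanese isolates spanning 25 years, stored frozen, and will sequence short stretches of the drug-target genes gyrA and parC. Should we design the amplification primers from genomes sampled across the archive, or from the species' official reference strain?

With one strain as the template, decades of diversity would be viewed through a single version of each gene, and changes in other versions would leave no record. The primers would be as selective as the gel or antibody, and a normal parC sequence as reassuring as the immature band. Mutants would be undercounted, and their arrival could be dated too late.

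In fact, most Japanese isolates surveyed carry a divergent relative, parC′, usually in addition to parC. Around half of the mutants are altered only in this copy, although its link to susceptibility rests on association.

Start from the archive's genomes, therefore, and design separate primers for gyrA, parC and parC′. Run all three on samples from every year, and look for the earliest isolates combining a change at serine 83 of GyrA with one at serine 80 of either ParC protein.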